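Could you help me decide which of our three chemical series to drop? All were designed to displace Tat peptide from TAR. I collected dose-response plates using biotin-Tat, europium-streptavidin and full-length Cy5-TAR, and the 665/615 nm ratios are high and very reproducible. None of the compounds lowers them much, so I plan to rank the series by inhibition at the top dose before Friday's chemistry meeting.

Your ratios arise from any donor-acceptor proximity, and streptavidin on either Tat or TAR can generate bright nonspecific signal that hides inhibitors. Drop nothing yet. Check that bulge-deleted RNA and arginine-substituted peptide each bring the ratio toward background, and that unlabeled wild-type partners compete while unlabeled mutants do not. Buffers may differ, so use yours. If these checks fail, switch to FLAG-Tat, europium anti-FLAG and a short Cy5 hairpin, since long TAR also adds bulge-independent signal. Expect dimmer wells. Repeat the checks, then remeasure and rank your series.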